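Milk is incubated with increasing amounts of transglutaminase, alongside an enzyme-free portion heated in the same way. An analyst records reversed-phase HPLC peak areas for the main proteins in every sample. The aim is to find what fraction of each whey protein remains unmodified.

These samples contain cross-linked protein that ordinary calibration milk lacks.

1. Why does that matter? Some of it probably co-elutes with whey proteins, whose peaks can then swell even as their monomers are consumed.

2. What does dividing treated area by control area tell you? A value clearly above one exposes interference. A value around one is inconclusive, since gains and losses may balance.

3. How can survival be established? Change the separation principle. Run the series on non-reducing SDS-PAGE and quantify whey monomers by calibrated densitometry. Dose-dependent fading overrules an undiminished peak.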